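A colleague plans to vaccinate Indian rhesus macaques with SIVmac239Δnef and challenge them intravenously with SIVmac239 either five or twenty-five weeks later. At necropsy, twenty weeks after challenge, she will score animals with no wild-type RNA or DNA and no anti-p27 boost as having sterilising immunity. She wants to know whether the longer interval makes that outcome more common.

Her assays establish protection from overt infection only. Even among animals that pass them, lymph node CD8+ T cells respond to Nef, which the vaccine lacks, probably reflecting controlled or cleared infection. She should test mesenteric node cells with challenge-specific Nef peptides and stain spleen for wild-type Nef, though with this vaccine protected spleens look uninfected. Because cross-reactivity remains possible, both assays need blind comparison with unchallenged vaccinees matched to each interval. If only challenged animals respond, she should report probable controlled or cleared infection, without reclassifying any on T cells alone.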